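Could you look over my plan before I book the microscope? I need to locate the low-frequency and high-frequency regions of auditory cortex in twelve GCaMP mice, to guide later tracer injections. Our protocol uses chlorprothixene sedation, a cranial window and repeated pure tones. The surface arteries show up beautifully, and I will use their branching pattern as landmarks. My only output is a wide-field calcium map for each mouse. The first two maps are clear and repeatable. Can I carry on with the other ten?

Yes, keep your protocol. Chlorprothixene causes trouble when arteriolar dilation is the endpoint, because it can nearly abolish that response while wide-field calcium looks normal. Such experiments call for awake mice, or about 1% isoflurane without the sedative. Your maps come from calcium, and the arteries serve only as landmarks, so you need no dilation. Average (F − F0) / F0 for each tone, where F0 is prestimulus fluorescence, and assign each pixel its best frequency. Drug findings are limited and vary among laboratories, so check that odd and even trials give matching maps.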